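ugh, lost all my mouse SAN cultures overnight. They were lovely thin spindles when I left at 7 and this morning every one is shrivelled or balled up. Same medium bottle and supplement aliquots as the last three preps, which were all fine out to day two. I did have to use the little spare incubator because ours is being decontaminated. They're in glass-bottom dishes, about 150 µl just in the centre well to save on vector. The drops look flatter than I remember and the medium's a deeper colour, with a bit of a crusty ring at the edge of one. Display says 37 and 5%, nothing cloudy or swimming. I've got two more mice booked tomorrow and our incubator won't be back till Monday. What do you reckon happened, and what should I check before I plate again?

They almost certainly dried down. Flatter drops, darker medium and a crusty ring all point to evaporation, and losing just 30 µl from 150 raises osmolality by a quarter. I'd bet the spare's water pan is empty, which the display won't tell you.

Fill it with warm sterile water today and check the door seal. Then leave a cell-free dish with 150 µl of medium in overnight, weighing it before and after. Each milligram lost is a microlitre, and you want to lose less than about 5%. Put a second one inside a large lidded Petri dish alongside an open dish of sterile water, so you test the fix too.

If the volume holds but the medium turns purple, suspect low CO2 and check the supply. Leave a thermometer in water on the shelf as well, in case it's running hot.

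Tomorrow, use that humid chamber, away from the fan. You can still save vector by infecting in 150 µl for three to four hours, then gently topping up to 2 ml with equilibrated medium before you leave. There's no reason to replace your medium or supplements.

If the protected dish still loses volume, or the temperature or CO2 is off, borrow a shelf approved for your vector or move the mice to Monday.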